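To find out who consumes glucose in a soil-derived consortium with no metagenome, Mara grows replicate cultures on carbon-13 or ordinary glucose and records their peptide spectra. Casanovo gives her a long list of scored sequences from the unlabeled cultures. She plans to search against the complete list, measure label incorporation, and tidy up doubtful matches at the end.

A search normally keeps one winner per spectrum, and a mispredicted sequence of the right mass can beat the true one.

1. **What will Mara's final tidying achieve?** It can remove false winners, but it cannot recover the peptides they displaced.
2. **What should she do instead?** She should limit the database beforehand, starting with Casanovo scores over 0.99. With fewer impostors competing, correct labeled identifications can increase despite some true entries being cut.
3. **How can she verify the benefit, which isn't guaranteed?** She should run separate searches across cutoffs, comparing replicated labeled peptides that match plausible soil microbes.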